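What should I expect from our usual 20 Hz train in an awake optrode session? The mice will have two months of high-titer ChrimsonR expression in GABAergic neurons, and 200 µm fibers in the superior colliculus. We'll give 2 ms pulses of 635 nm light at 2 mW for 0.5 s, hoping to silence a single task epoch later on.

Best answer. Expect strong, probably near-complete suppression of the inhibited units.

Your rate may look high, since driving a circuit harder than it needs can leave it quiet into the following epoch. That happens in secondary motor cortex, where 10 Hz can be enough and faster trains can leave unexplained residual inhibition.

But the concern is about exceeding a region's requirement, and you're in the colliculus. On the limited evidence available, slower trains silence it only partly, and 20 Hz is the recommended start under just your conditions. Dropping to the cortical value would probably let spikes through. Go ahead with your session at 20 Hz.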